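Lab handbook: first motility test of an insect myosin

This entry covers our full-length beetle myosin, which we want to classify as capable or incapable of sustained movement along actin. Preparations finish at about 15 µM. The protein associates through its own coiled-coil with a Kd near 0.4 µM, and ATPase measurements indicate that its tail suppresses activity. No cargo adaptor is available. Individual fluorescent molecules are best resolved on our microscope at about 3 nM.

Test the native protein immediately after dilution before building an artificial dimer. Steps 2 and 4 have the greatest effect.

1. **Use a strictly monomeric tag away from the tail.** A self-associating tag could create false dimers, and a tail tag could disturb regulation.

2. **Store the protein concentrated.** For total chain concentration C, monomer is M = (Kd/4)(√(1 + 8C/Kd) − 1), and the dimeric fraction is 1 − M/C. This gives 89% at 15 µM and about 1.5% at 3 nM. A dilute working stock gives up that starting advantage.

3. **Do not abandon the test because of the lower figure.** After dilution, f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t), so early dimer numbers could be sixty times the equilibrium prediction. Neither Kd nor an assumed on-rate establishes how long they last. Tail inhibition is also no reason to stop, since a small active population is sufficient.

4. **Finish the chamber, then dilute and load at once.** Any wait may cost dimers. Note the mixing time and never reuse a dilution for the next chamber.

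5. **Record for a few minutes at 5–10 frames per second in 1 mM ATP.** This captures runs lasting a few seconds. Adjust once the speed is known, and try about 2 µM ATP to separate steps.

6. **Plot runs per actin length per minute against time since mixing.** This defines the usable window. Choose unbleached fields so that bleaching does not imitate dimer loss.

7. **Load a deliberately aged dilution.** A lower count supports carryover from the stock.

8. **Interpret an empty movie cautiously.** The precedent is myosin X alone, and its dimer lifetime is unmeasured. Our motor could separate during loading and still be capable of walking when paired. Any forced dimer should preserve native geometry and, wherever possible, be checked against full-length speed and steps on filaments and bundles.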